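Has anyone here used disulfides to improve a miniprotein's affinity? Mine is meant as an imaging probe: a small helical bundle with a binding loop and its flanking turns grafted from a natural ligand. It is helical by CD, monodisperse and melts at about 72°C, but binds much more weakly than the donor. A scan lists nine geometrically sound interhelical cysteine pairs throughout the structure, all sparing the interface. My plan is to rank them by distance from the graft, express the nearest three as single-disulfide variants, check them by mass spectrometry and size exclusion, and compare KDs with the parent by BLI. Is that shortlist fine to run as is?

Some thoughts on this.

Why is the binding weak? I doubt that global unfolding is responsible. With a melting point near 72°C, almost every molecule should be folded during the assay. Monodispersity makes aggregation unlikely too. Extra stability alone should therefore buy very little affinity.

What could a disulfide still do? It could favor the shape that binds. CD reports helix content, but tells me little about how the helices sit or move against each other. That packing sets the spacing and angle of the graft's two ends. The graft might also lack contacts that the donor makes, which no crosslink would restore.

Does distance predict which bond will help? Only partly. A nearby bond is a good bet if the helix ends are fraying. But if the scaffold holds the graft in the wrong geometry, that bond may lock in the error. Your graft includes flanking turns, which may need some freedom to reach their bound shape. Sparing the interface doesn't protect against that.

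Could a distant bond matter? I think so. Helices are fairly stiff, and the bundle is small. A tether at the far end can restrict sliding or splaying while leaving the loop room to adjust. The three nearest pairs probably test much the same idea, so they could all fail together.

Will the checks catch this? Mass spectrometry can confirm oxidation, and size exclusion should reveal dimers that would inflate BLI affinity. Those cover the chemistry well. They can't tell you that an untested position was better.

I would change the shortlist to one near, one middle and one far pair, covering different helix pairings where possible. Keep the assays as planned. I can't predict the winner, but I am fairly confident that proximity is too weak a guide to spend all three slots on.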